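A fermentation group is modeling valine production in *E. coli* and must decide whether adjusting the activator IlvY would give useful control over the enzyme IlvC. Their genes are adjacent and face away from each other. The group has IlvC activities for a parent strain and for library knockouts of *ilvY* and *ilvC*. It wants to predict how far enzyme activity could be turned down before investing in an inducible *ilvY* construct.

Each measured rate combines background B with target activity T. If a fraction f requires IlvY, the parent gives B + T, Δ*ilvC* gives B, and Δ*ilvY* gives B + kT(1 − f), where k represents the target function surviving the deletion itself.

Assuming equal backgrounds, (parent − Δ*ilvY*) / (parent − Δ*ilvC*) = 1 − k(1 − f).

This equals f when k = 1. A destroyed target gives one regardless, promising the model complete control. Therefore, map the replaced interval from the construction primers first. If it reaches *ilvC* or its control region, build a narrower *ilvY* deletion and fit the model to that strain.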